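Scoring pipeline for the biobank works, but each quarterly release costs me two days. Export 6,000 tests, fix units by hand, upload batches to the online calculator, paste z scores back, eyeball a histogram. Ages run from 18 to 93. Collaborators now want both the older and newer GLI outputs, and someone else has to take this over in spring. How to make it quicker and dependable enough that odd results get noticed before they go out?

Replace the manual steps with one script that takes the untouched export and produces the release plus a check report. In R, the rspiro package covers both GLI 2012 and the race-neutral GLI Global equations, and your ages fall within their range. Expect a few days to build it, then about an hour per release. If you need indices it lacks, ask GLI about API access.

Convert units by explicit rules for each source, stopping on anything unrecognised. Use decimal age, and note that rspiro expects height in metres. Label the two outputs clearly and document the ethnicity mapping for 2012.

Validate against a previous release, expecting agreement within about 0.01 z. Keep 50 of those records, spanning sex, ethnicity and age, as a test that runs every time.

Have the script halt on duplicate test IDs, lost rows or unexplained changes to released scores. It should list missing scores, FEV1 above FVC, heights outside 130 to 210 cm and z scores beyond ±5 for review. Plot mean z and the proportion below the lower limit by age band, sex, device and quarter, since one histogram hides subgroup errors. Europeans usually score higher on Global, but its flatter age curve reverses this for FVC percent predicted from roughly the late seventies in women and early nineties in men, earlier if tall. Put that in the release notes so nobody mistakes it for a bug.

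Keep it in Git with package versions pinned by renv, and have your successor run the release before spring from a one-page guide while you watch.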